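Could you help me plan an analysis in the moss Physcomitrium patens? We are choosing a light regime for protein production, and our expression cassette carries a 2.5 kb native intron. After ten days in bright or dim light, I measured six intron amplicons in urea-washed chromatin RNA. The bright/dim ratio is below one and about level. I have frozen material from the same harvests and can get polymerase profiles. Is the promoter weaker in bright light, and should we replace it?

Keep the promoter until you have tiled total RNA from those harvests. Excised introns can survive the urea wash. If they are degraded slowly from the 5' end, their signal slopes opposite to that of nascent RNA, and faster splicing can give your level ratio. Such cancellation is unlikely in typical long mammalian introns, but that does not settle it for moss.

1. Calibrate the amplicons on genomic DNA and inspect dim-light total RNA before taking ratios. A 5'-to-3' decline means lariat degradation outruns elongation, so a rising bright/dim total RNA ratio points to slower splicing. If the control climbs, a rising ratio points to faster splicing. Slower elongation tilts the ratio downward either way, and initiation alone leaves both fractions' ratios level.

2. From the polymerase profiles, divide termination-window reads by gene-body reads. The fold change in this index estimates the speed change, if termination dwell time is constant.

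3. Fit both ratio profiles together, using replicate errors, with S(x) = F × [(L − x)/v + 1/ks + f × x/kd]. Here x is position, L is intron length, F is productive initiation rate and ks is processing rate. The speeds of elongation, v, and lariat degradation, kd, share units. Fix the retained fraction f at 1 for total RNA. Estimate one chromatin f for both regimes, plus fold changes in F and ks. Inspect the posteriors and repeat across plausible baseline rates.

4. Fit total RNA alone and predict chromatin with f = 0. A predicted decline that your data lack suggests retention.

5. Measure the spliced/unspliced ratio. It equals splicing rate divided by mRNA decay rate, so measure half-life under both regimes too.

The model needs steady state, little termination inside the intron and unchanged lariat degradation. Test whether slower degradation could explain any rising ratio. Evidence for retention is thin and indirect, which makes step 4 worthwhile, and the direction of a splicing change will be more reliable than its size.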